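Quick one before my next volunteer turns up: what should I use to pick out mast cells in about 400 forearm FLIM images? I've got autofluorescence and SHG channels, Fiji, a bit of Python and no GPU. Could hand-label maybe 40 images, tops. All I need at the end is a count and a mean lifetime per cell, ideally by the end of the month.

I'd use ilastik pixel classification to find candidates, then accept or reject them by eye. It runs without a GPU and needs only brush strokes, and mast cells are sparse enough to review 400 images in a day or two.

Train on 15 to 20 images from different volunteers, using both channels, with classes for cell, elastin, collagen and background. Include faint, round cells. In living skin at 760 nm, long-lifetime mast cells can be nearly three times dimmer than short-lifetime ones, so missing them lowers both your count and your average lifetime. Keep objects roughly 7 to 20 µm across, looking for granular fluorescent bodies in gaps in the SHG. Fully label another 10 to 15 images from other volunteers, with the contrast turned up, to check how many cells it misses.

Export the masks, sum the raw decays within each cell in Python, and fit once per cell, which is steadier than averaging noisy pixel fits. If you only have lifetime maps, measure those through the masks in Fiji. Report counts per imaged area at comparable depths.

Labkit does much the same job if you'd rather stay in Fiji. If elastin keeps fooling the classifier, try a smaller Cellpose model such as cyto3 on the CPU overnight.

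Call the cells putative mast cells, since macrophages can look similar, and avoid selecting them by lifetime, which would bias your result. For today's volunteer, save the raw decays, note the depth and rescan one field with a longer exposure to see whether more faint cells appear.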